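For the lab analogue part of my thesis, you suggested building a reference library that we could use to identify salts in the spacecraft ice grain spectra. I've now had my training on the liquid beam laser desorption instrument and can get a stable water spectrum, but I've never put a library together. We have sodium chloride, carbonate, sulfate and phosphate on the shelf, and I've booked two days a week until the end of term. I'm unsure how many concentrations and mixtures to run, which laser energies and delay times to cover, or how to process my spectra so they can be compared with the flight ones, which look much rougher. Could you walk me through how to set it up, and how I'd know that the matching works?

Start with a small library of single salts, degrade copies to flight quality, and test them blind before adding many mixtures.

1. Run each salt at 0.1, 1, 10 and 100 mM, recording pH. Work upwards in concentration, and flush until the water blank recovers, since sodium lingers.
2. Use the flight instrument's polarity. Choose three laser energies and about five delays, spanning large water clusters to mostly bare ions, to mimic increasing impact speed. Try this grid on one salt, then keep four or five distinct settings.
3. Average a few hundred shots per spectrum and repeat on three days. Run water and 1 mM sodium chloride daily to track drift, saving raw data and settings.
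4. Add chloride with each other salt at 10:1, 1:1 and 1:10, then one mixture of all four. Ion suppression means you can't simply add pure spectra.
5. Subtract baselines, calibrate, broaden to flight resolution, and add realistic noise and mass errors. Crop, bin and normalise both datasets identically, then compare square-root intensities by cosine similarity.
6. Have a colleague prepare about 20 unknowns, including blanks and a salt outside the library.
7. For Cassini's Cosmic Dust Analyzer, also test copies cropped just after mass 23, since spectra triggered by arriving sodium lack that line. Phosphate may then be missed as salt-rich while chloride and carbonate remain recognisable. If so, compare the salts' shares only among impact-triggered flight spectra.

I'd trust the matching if about 90% of degraded unknowns are identified correctly and the unfamiliar salt is rejected. Where two salts become indistinguishable at flight quality, report them as a group.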